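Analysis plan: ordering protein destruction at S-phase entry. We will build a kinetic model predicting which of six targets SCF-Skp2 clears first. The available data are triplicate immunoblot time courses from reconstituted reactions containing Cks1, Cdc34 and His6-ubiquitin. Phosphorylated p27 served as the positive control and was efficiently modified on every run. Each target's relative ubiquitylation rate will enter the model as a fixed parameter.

We will first remeasure all six targets with untagged ubiquitin, alongside otherwise identical His6-ubiquitin reactions. The tag can slow particular substrates severely while leaving others untouched, so it could scramble the predicted order even though p27 behaved well. Evidence for this effect is narrow and qualitative, and it supplies no correction factor.

Model inputs will be the initial slopes of 1 − U(t)/U(0) in the untagged reactions, less the no-ligase slopes, where U is unsaturated, unmodified substrate signal. Existing measurements will be retained only for targets whose paired rates agree.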